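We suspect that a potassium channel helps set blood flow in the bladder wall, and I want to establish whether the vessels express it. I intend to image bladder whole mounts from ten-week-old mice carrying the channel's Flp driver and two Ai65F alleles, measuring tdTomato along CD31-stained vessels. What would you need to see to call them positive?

I would need more than red vessels, because Ai65F labels many bladder vessels without Flp. The evidence is qualitative imaging, but it is consistent.

Image Flp-negative bladders with two reporter alleles at identical settings, plus wild-type tissue for autofluorescence. Also run in situ hybridization for the channel in labeled and unlabeled vessels. Background can conceal real expression, and a cross that reports well in one tissue can miss cells in another.

If vessels glow only with Flp, pursue that as driver-dependent. If both groups glow, call them positive only if you detect the transcript there.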